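Reading hastily, I would have decided that the transporters ABCD2 and ABCD3 can't carry ATP into yeast peroxisomes. They look inactive in cells grown on oleate, yet active after growth on ethanol. Probably a derivative of oleate keeps them busy. So something can seem not to work merely because a rival has taken what it needs.

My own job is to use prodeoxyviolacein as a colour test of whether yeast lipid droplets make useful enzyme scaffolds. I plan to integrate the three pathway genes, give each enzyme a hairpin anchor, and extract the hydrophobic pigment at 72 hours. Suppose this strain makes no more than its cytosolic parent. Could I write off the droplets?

I too would be sending several users to one limited facility, where each can exclude the others. For the transporter, read droplet surface, and for ATP, the enzyme that gains most from being there. If its partners displace it, titer falls and I abandon a good scaffold.

So I couldn't. Co-anchoring can yield much less than the best single anchor, probably through competition for surface, although some labs see no penalty and I must check. I'll anchor one enzyme per strain, starting with the last, whose substrate is most hydrophobic. Four strains will do: the parent, the last enzyme facing inward, the same facing the cytosol, and the first facing the cytosol. Then I'll combine only helpful fusions and measure each combination against the best single one.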